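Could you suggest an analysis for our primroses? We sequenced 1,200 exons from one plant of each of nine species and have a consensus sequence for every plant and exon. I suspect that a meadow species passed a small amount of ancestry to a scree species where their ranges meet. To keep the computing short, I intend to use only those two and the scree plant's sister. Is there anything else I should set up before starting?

Each consensus arises by collapsing a plant's two alleles, possibly into a sequence that neither chromosome carries. This is one suspected, unproven reason why decisive bpp support for a few percent of introgression can come and go with species choice and modelled gene flow. Launch all nine primroses first. Then try different triplets, and roughly five-species sets containing lineages with major exchanges elsewhere. Run the five- and nine-species sets both including and omitting those exchanges. Report introgression only if support survives every version. If the verdicts differ, the question remains open.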